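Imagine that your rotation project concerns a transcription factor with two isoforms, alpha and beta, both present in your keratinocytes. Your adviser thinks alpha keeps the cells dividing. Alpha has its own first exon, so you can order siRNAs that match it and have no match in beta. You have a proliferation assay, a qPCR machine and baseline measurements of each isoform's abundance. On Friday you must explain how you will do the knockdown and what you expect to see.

You will be tempted to say that beta stays at one hundred percent. Please don't promise that. An siRNA against alpha often moves beta too, even from another promoter. One siRNA raises it, another lowers it, and each does so reproducibly. Beta usually moves less than alpha, so predict a skewed ratio. Compensation is an unproven explanation, and indirect seed effects are also possible. The evidence covers few genes and gives no numerical range, and some siRNAs leave siblings alone, so you need a pilot.

First, transfect separate siRNAs, preferably four per isoform, because potency varies and two can agree misleadingly. Add a non-targeting control, an independent control transfection to gauge noise, and a pool against both isoforms.

Next comes the step that matters most. For every siRNA, measure alpha, beta and a shared region. Convert each to a level relative to control using 2^(−ΔΔCt). Call alpha T and beta S, and report both with T/S. Suppose T were 0.2. With S at 1.25, the ratio shift would be 0.16, but with S at 0.5 it would be 0.4. Measuring alpha alone would hide that difference.

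Do three independent transfections, and believe a beta shift that recurs beyond control variation. Check that the shared region comes out near fT + (1 − f)S, where f is alpha's baseline share of the transcripts.

Should you discard an siRNA because beta moved? No, provided alpha falls both absolutely and relative to beta. If they drop about equally, you have knocked down the whole gene.

Finally, compare proliferation with T, S and T/S. Your best case for alpha is a defect that persists whether beta rises or falls, and that differs from beta knockdown. Short of that, beta or off-target effects could be responsible. And a pool that does nothing won't settle it, because lowering both can conceal an isoform-specific phenotype.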